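A genetic engineer would naturally assume that a silencing RNA, made from a steady promoter, gives steady silencing. Yet in the marine microbe Schizochytrium, repression weakens as the culture ages, possibly because the host lacks an amplifying enzyme. Early measurements overstate what remains during production. More generally, holding an input constant does not hold its effect constant.

Exercise.

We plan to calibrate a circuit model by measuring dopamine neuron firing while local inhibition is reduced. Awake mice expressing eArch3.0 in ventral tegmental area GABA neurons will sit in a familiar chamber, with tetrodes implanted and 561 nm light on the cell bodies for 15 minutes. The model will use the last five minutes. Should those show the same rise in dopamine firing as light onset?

Solution. The reading comes at the end of a long treatment, by which time a response may have decayed. The lamp stands in for the promoter, GABA suppression for gene silencing, and the final five minutes for production. Dopamine firing may therefore rise less than at onset, and the model would underrate the GABA neurons' influence.

The resemblance supplies no mechanism, and here there is no known missing enzyme to add. The remedy is a change of opsin. In these GABA neurons, suppression by eArch3.0 can ebb during the first minute, while suppression by eNpHR3.0 can persist for half an hour. Express eNpHR3.0 for at least four weeks and illuminate at about 10 mW. Because reports conflict, record the GABA neurons themselves for all 15 minutes, and fit the model only if their final suppression is close to that of the opening seconds.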